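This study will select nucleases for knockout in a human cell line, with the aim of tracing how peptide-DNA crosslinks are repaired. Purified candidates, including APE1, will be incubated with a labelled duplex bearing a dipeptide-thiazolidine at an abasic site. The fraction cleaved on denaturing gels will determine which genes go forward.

A screen in standard buffer alone would wrongly score APE1 as unable to cut. High magnesium is the main reason it barely incises this adduct at 10 mM MgCl2 and pH 7.5; at 0.1 mM and pH 6.8 it cuts slowly. We will use both buffers, titrate enzyme to saturation, then lengthen the incubation. A positive call requires adduct loss and a 3′-labelled, peptide-bearing fragment running above the abasic product. Such incision might contribute to cellular repair. APE1 will advance to knockout only after it also cuts at physiological magnesium.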